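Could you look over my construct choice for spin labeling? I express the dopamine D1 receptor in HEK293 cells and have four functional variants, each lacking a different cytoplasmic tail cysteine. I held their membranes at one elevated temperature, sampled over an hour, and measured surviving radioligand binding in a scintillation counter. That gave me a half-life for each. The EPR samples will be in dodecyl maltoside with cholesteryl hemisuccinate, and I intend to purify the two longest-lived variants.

A half-life measured in membranes describes the receptor with a bilayer supporting it, and the order of variants can reverse once that support is gone. One lacking its palmitoylation site may seem sound until purification, while a short-lived one may become nearly equal to wild type.

First, make small preparations of all four and wild type in your EPR buffer, with identical ligand and cholesteryl hemisuccinate concentrations.

Next, repeat the time course using a binding assay suited to soluble receptor. Try 40–42 °C, adjust until wild type declines measurably, and chill each aliquot. Divide specific binding at each time by its starting value, and select on those curves.

In parallel, digest wild type and variants with trypsin or chymotrypsin, skipping reduction and alkylation to protect thioesters. Use tandem mass spectrometry to find cysteines carrying an extra 238.23 Da, and retain them. Palmitate is easily lost, so a negative result is inconclusive.

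Finally, confirm that your choice survives the labeling procedure. Support for this precaution comes from a single receptor, and your two rankings may turn out to agree.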